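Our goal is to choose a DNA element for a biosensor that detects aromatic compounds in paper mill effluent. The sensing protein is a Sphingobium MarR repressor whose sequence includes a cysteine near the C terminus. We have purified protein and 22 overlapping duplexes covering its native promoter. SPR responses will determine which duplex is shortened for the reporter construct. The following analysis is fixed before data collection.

Candidates will be selected from measurements made under reducing conditions. Simply taking the largest response in ordinary HBS-EP+ could give us a duplex with no operator, because oxidized cysteines can tie dimers into heavy assemblies that register on every probe.

Fresh 1 mM DTT will be present in the running buffer and all protein dilutions, starting with the first injection. We will test 10, 100 and 1,000 nM protein alongside an unrelated duplex. Late, reference-subtracted responses will be expressed as a percentage of Rmax, calculated as captured DNA response × (dimer mass/probe mass) × 0.78. Values well over 100% will be flagged for possible multimers or multiple sites. Selectively bound duplexes will be trimmed and aligned.

If binding is uniform, we will retest with pre-reduced stock before considering dilution, salt or competitor. It is unclear how widely this problem occurs, so we will also size reduced, untreated and peroxide-treated protein by mass photometry. If reduction makes no difference, we will turn to charge effects, aggregation and sticking to the chip.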